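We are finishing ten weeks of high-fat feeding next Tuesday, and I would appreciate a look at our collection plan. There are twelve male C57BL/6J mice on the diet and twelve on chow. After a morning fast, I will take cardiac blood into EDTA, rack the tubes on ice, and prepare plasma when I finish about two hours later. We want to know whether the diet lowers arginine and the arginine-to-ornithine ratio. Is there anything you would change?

Yes, centrifuge each mouse's blood the moment you have it. A two-hour stay on ice can take plasma arginine from around 100 µM to under 20 µM and lift ornithine past 150 µM, even when the puncture goes perfectly. Arginase is the likely cause. Your diet may lower arginine by only a fifth or a quarter, so handling could overwhelm the answer.

On Tuesday, station a second person at a centrifuge next to you. Have them spin each EDTA tube, remove and quick-freeze the plasma, and note the time from draw to freezing. Store it at −80°C, and tell the assay laboratory to deproteinize promptly after thawing because plasma carries arginase too.

The evidence is preliminary, and how often this happens is unknown. If you cannot avoid waiting, first split blood from several mice on each diet and compare immediate spinning with your longest delay. Proceed only if the shift is small relative to the expected diet effect. Matching delays alone is insufficient, since liver injury in the high-fat group could raise its plasma arginase.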